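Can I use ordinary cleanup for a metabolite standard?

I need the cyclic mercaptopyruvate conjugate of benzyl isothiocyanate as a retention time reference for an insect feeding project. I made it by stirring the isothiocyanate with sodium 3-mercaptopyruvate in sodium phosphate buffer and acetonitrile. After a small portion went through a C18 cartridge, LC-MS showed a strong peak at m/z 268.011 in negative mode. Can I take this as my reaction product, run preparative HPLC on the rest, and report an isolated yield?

Yes, purify it and report the yield as usual. The origin of this kind of compound becomes uncertain when it comes from a metabolized cysteine conjugate. Such samples can contain a 4-amino analogue that keeps the cysteine nitrogen and changes into the hydroxy compound during cleanup. You started from mercaptopyruvate, with no cysteine or ammonia in the flask, so there is no source of that analogue. Thiol addition and ring closure give your product directly.

Desalt the remaining mixture on C18, separate it with a water and acetonitrile gradient, and check the fractions by LC-MS. Pool the clean ones and freeze-dry to constant mass. Confirm identity by accurate mass and by proton and carbon NMR, then measure purity by quantitative NMR against an internal standard.

Multiply the dry mass by the purity fraction and divide by the molar mass to get moles of product. Divide that by the moles of limiting reagent and multiply by 100 for percent yield. Store dry aliquots frozen, and run a freshly dissolved one with each sample batch.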